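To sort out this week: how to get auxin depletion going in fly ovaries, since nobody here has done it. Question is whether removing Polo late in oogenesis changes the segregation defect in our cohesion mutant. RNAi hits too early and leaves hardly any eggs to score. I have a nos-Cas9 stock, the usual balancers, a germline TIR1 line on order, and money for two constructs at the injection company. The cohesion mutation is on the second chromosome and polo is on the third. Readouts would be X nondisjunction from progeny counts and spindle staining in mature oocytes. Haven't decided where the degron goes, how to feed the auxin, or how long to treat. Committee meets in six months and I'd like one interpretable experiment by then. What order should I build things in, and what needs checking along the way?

I'll tag endogenous polo first and make oocyte cytology the committee experiment. Embryos need maternal Polo, so depletion may leave too few progeny to score nondisjunction.

In month one, I'll order a guide plasmid and a C-terminal AID-GFP donor with a flexible linker and removable eye marker, sequencing the target in nos-Cas9 beforehand. I also need TIR1's chromosome, whether it needs a driver, and evidence of late expression. Meanwhile, I can test 1, 5 and 10 mM NAA, a synthetic auxin, in yeast paste for toxicity.

Months three and four go to verifying the knock-in and crossing in TIR1 and the cohesion mutation, allowing extra generations for recombination. Tagged homozygotes must be fertile with normal spindles, including with TIR1 but no auxin. Some degron tags lower protein levels even without TIR1, so I'll also blot tagged and untagged oocytes with anti-Polo. As soon as the tag and TIR1 are combined, I'll feed for 6, 12, 24 and 48 hours and pick the shortest treatment that clears Polo from stage 13 and 14 oocytes. Keeping females mated and laying flushes out older, untreated oocytes.

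In month five, I'll compare mutant and control, with and without auxin, all carrying tagged Polo and TIR1, plus an auxin-fed control lacking TIR1. I'll include the cohesion mutant with untagged Polo too, since a reduction that normal oocytes tolerate could already change its defect. If tagged and untagged mutants differ without auxin, I'll report that separately from the effect of late depletion. I'll score spindles and X biorientation by FISH, blinded, in about 50 oocytes per group, repeated three times.

If feeding fails, I'll try auxin on dissected egg chambers. If the tag fails, the Polo inhibitor BI 2536 is my fallback.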